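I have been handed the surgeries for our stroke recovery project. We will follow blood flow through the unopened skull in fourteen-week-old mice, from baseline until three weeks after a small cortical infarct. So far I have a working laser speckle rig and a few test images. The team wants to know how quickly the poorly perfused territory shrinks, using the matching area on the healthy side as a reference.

The customary covering is cyanoacrylate or clear dental cement, but both harden whether or not I have finished removing bubbles, and drying marks can emerge afterward. Such defects look black on a flow map. I could mistake one for ischemia, or lose my reference region.

I need time to fix flaws, so I will use NOA61, an optical adhesive that waits for UV. I will attach the plate, give its glue ten minutes, and put a little NOA61 in the middle of the dry skull. Flooding the well would leave an uneven surface. Next come the coverslip, filling from the sides, and the crucial search for bubbles under the microscope. With none left and the eyes shielded, I will cure at 310–330 nm for two to five minutes, having timed a spare drop.

I will leave the bone untreated. Urea/detergent windows usually cloud within weeks, and EDTA brings no evident benefit.

Other labs have had mixed success, and I cannot assume this suits stroke work. I will first track obscured area weekly in uninjured pilot mice.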